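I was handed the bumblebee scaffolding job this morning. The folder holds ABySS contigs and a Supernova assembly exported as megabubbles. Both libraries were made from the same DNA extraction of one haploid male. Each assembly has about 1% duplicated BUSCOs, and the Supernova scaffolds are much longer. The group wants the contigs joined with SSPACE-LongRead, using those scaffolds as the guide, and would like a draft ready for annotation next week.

My first question is what this guide could bring into the result. Megabubbles exports cause trouble when the DNA contains different haplotypes, as it does in a heterozygous diploid or a pool. Both alleles get written out, and the scaffolder can then place them as if they were different loci.

This DNA came from one haploid male, so there was no second allele to write out. The low duplication in the guide agrees with that. I have no reason to request another library or add a purging step, which could only remove sequence that belongs there.

I will go ahead with the requested pipeline. The ABySS file goes in as the contigs and the Supernova file as the long sequences. Afterward I will record N50, total length, gap content and BUSCO scores alongside those of the inputs, as I would for any scaffolding run. I will also map the paired reads back and inspect doubtful joins. If contiguity improves and completeness holds, the draft can go to repeat masking and annotation.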